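A confirming measurement helps only as far as it can escape whatever misled the first. Antibody-based mapping of proteins on DNA, for example, can overlook occupied sites where transcription begins, possibly because the machinery there hinders capture. Another map made on that principle tends to leave the same gaps, and directly controlled genes get labeled indirect.

Veterinary testing has a similar difficulty. Two PCR assays can find only an animal-adapted type of Giardia in a pet that also carries a type able to infect people. Both probably amplify the same part of the mixture preferentially. In both fields, consistency conceals a shared bias, so we look for one when reviewing bookings like this.

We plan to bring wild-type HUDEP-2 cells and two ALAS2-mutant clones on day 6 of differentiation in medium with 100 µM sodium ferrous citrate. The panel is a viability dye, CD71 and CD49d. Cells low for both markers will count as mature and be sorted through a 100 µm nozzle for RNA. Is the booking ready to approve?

Requiring both markers resembles requiring two maps or two PCR results: it is no safeguard against something that affects both. Here that is heme deficiency with iron loading, in which CD71 and CD49d can decline together despite poorer maturation. The evidence comes from this one cell line, and the cause is unproven. You risk calling the mutants advanced and sorting mismatched stages.

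For Giardia, a complementary PCR can help, but we would not trust another surface marker without validation. CD49d does not independently confirm stage, so please establish direction on blind-scored May-Grünwald-Giemsa cytospins, emphasizing size and nuclear condensation. Test that reading with 1 mM 5-aminolevulinic acid during differentiation, looking for increased heme and mature forms. For RNA, cancel the sort and add a wild-type harvest near day 4.5, verified on slides to be no more mature than the mutants.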